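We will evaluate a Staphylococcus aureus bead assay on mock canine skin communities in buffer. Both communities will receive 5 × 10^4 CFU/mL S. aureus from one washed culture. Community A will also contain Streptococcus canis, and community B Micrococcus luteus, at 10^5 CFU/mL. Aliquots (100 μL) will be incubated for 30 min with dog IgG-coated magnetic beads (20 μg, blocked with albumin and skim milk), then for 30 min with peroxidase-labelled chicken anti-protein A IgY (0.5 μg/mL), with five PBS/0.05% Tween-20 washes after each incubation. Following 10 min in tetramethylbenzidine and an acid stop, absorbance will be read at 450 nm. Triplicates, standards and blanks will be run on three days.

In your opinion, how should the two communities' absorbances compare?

Each aliquot holds 5,000 CFU of S. aureus from the same culture, so protein A expression is matched. What differs is the 10,000 CFU of companion organism. S. canis has surface proteins that bind mammalian IgG and will probably stick to your beads, whereas M. luteus should wash away. Neither buffer blanks nor pure S. aureus standards would correct for an effect confined to community A.

Could captured streptococci add signal? They would have to retain the peroxidase conjugate, but protein G and similar Fc-binding proteins do not appreciably bind chicken IgY. Nor does sharing a function with protein A make them likely targets for an antibody raised against it. They should therefore be essentially invisible at detection.

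Could they instead lower the signal by competing for capture? That would require them to occupy a substantial share of the bead surface. Assuming beads of 1 to 3 µm, 20 µg is roughly one to twenty million beads, or at least a hundred per streptococcal CFU. Even allowing for chains and complete capture, most beads remain free. Protein shed by so few cells in buffer is also unlikely to block much of the IgG.

I would expect A and B to give about the same absorbance, both close to your pure S. aureus standard at 5 × 10^4 CFU/mL. Some S. canis will probably ride along on the beads, but the excess capture surface and IgY detection should keep it from materially changing the reading.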